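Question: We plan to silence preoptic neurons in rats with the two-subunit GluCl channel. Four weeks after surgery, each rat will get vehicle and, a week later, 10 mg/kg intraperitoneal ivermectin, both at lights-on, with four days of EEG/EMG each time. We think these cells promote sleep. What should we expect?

Best answer: Injection stress is the usual worry, but both sessions include an injection. However, only one includes a drug, and you will credit the whole difference to its intended target. Anything else a drug does to the outcome lands in that difference too. In DNA replication studies, recovery of reversed forks with the nuclease blocker mirin is credited to prevented degradation, yet mirin possibly makes more of them form.

In mice, 10 mg/kg ivermectin alone increases waking and reduces NREM and REM sleep. I suspect your rats will lose sleep too, making the cells look sleep-promoting regardless.

The mouse window appears narrow: 5 mg/kg silences without detectably disturbing control sleep, while 2.5 leaves sleep unchanged even with both subunits. Find the rat window using β-only animals, which lack a functional channel. Record a baseline day and at least 48 hours per dose, starting at 5 mg/kg. Choose a dose that spares their sleep, confirm that it silences your cells, and compare the ivermectin-minus-vehicle change between groups.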